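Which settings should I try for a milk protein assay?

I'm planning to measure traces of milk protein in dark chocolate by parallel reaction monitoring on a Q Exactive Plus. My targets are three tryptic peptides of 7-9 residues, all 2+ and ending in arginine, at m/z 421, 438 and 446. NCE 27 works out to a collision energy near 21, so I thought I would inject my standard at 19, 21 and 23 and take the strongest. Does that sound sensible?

Your whole bracket is too high. On that instrument, short 2+ peptides like yours usually give their strongest fragments at a direct collision energy of 10-12, roughly half the converted figure. You would probably pick 19 and never see the real maximum.

Select direct energy and inject the standard at 10, which is as low as the instrument goes. Go up by 2 each run, comparing fragment areas for each peptide, and stop once they clearly shrink. Often the first run wins. Use 10 unless a later injection beats it.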